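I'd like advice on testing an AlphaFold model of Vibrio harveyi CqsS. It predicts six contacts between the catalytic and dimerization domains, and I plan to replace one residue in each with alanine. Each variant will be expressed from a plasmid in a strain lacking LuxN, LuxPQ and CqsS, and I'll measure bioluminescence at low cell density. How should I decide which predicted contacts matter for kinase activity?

Measure autophosphorylation as well as light. Your reporter catches dead kinases but can miss weak ones: plasmid-expressed H324A and S374A fully repress light despite autophosphorylating far less than wild type, judging by reproducible gel bands rather than rates. Their leftover activity is probably enough for a full response.

Purify every variant that stays dark, incubate it with [γ-32P]ATP, and compare its band with equally loaded wild type and inactive N320A. Report a dark variant with a faint band as impaired in vitro. Dismiss a contact only if both assays look normal.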